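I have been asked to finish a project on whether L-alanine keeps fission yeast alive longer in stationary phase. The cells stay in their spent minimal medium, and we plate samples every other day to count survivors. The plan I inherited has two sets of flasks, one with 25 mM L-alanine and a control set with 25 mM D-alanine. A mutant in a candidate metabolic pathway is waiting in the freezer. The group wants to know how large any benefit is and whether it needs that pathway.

Above all, I need flasks with no supplement. This plan treats D-alanine as doing nothing, yet in budding yeast D-serine can be inactive at 5 mM and extend lifespan at 10–30 mM, though less than L-serine. It does so without being able to replace the nutrient. If alanine behaves similarly, I would subtract away part of the benefit. The serine evidence covers only one strain and medium, so I must find out for myself.

I will run both isomers at 5, 10, 20 and 30 mM beside untreated cultures. At each dose I need three differences in mean lifespan, with confidence intervals. L minus untreated is the total benefit, D minus untreated tests my control, and L minus D is the stereospecific advantage.

Could a pH reading or a failed growth rescue clear D-alanine instead? No, because each addresses only one way of acting. I will also include an osmolarity-matched control.

The mutant gets the whole series and its own untreated baseline, since a high dose could hide a dependence visible where only L works.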